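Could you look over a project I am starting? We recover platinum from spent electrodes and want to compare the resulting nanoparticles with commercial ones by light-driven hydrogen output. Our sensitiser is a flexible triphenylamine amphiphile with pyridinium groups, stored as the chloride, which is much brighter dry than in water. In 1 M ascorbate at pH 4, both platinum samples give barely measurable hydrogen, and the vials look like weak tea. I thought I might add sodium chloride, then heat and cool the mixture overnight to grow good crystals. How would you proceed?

I would get the sensitiser assembled with iodide before judging either platinum sample. Your dye is probably dissolved, so its excited state relaxes through motion before it can do chemistry. Concentrated ascorbate can favour that state, and sodium chloride is unlikely to reverse it. Which anion is present can count for more than the total ionic strength.

Begin with a sodium iodide series in your exact ascorbate medium, holding the dye at 0.1 mM. Measure fluorescence quantum yield at each addition and look for particles under the microscope. Work where emission has climbed to a plateau. Iodide has a diffuse charge and packs with cationic headgroups, and its reputation for poisoning platinum is no reason to exclude it, since hydrogen evolution can proceed with it present.

Next, set up a reference using commercial 3 nm particles at about 8 µM platinum. Add the salt last, starting with 25 µL of 1 M sodium iodide for each millilitre of finished mixture unless your series indicates otherwise. Purge with nitrogen, stir under 100 mW/cm² white light and follow hydrogen over a few hours.

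Drop the overnight crystallisation. Rapidly precipitated aggregates can be around ten times as active as annealed ones, probably helped by their greater surface area. Brightness will not reliably reveal that loss. Extended order is more likely to benefit rigid, planar dyes that rely on delocalisation.

Then make two checks. Substitute water for the iodide in an otherwise identical vial, which should leave it nearly inactive. Filter an irradiated suspension and assay both portions under matching conditions, expecting the activity to be in the solid.

Once those pass, compare recovered and commercial particles in replicate, with equal platinum, iodide, mixing and temperature. My figures come from a single, different dye family with little replication, so rely on your own titration, and run one annealed preparation alongside if you want to know its effect on your dye.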